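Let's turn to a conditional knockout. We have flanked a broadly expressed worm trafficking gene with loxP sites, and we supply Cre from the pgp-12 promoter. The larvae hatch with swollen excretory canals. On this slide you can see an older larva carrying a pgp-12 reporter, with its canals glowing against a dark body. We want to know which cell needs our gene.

Most people would trust that picture and answer "the excretory cell," but pgp-12, like glt-3, also drives expression in other embryonic tissues. Any deletion there is permanent. Just as with rescue, our result is merely consistent with autonomy. So image whole embryos, check where excision occurs, and confirm with a cleaner promoter, such as T28H11.8. You could use it to express ZIF-1 and destroy ZF1-tagged protein. Then include tagged worms without the driver, because early somatic cells have their own ZIF-1. If your protein is needed that early, work in zif-1(gk117).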